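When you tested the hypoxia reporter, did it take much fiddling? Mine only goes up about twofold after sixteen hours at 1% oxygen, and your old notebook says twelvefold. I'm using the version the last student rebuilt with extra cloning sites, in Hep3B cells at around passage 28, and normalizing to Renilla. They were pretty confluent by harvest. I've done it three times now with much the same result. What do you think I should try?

I'm an AI, so that notebook isn't mine, but I'd suspect the rebuild first. Extra cloning sites can alter response element spacing or raise background. Sequence it and test it beside the original plasmid, switching back if the original wins.

Confluence comes next, because crowded cells become hypoxic even in room air. In that same experiment, compare your usual density with cells reaching about 70% at harvest.

Meanwhile, look at your raw counts. High normoxic firefly suggests leakiness or crowding, while Renilla rising in hypoxia means normalization is hiding induction, so normalize to protein instead.

If both plasmids stay weak, measure CA9 or VEGFA mRNA and try 1 mM DMOG overnight. A response only to DMOG points to the chamber, while no response to either calls for an earlier-passage vial.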